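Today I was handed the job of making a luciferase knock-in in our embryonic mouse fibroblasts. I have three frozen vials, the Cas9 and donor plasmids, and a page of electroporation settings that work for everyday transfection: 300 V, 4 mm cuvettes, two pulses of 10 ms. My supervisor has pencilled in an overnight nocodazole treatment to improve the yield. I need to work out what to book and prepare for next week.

I cannot simply combine those instructions, since a night in nocodazole leaves fibroblasts fragile enough for 300 V to kill the majority. If I arrest, I will stop at 15 hours and try 250 V, counting survivors against unpulsed cells. But is that worthwhile for a marginal gain? Putting 70 µg/ml directly into the cuvette with untreated cells lets me start from our normal program and might quadruple apparent knock-in. The evidence is thin and not everyone sees a benefit, so I will pilot it beside matched DMSO and sequence both junctions.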